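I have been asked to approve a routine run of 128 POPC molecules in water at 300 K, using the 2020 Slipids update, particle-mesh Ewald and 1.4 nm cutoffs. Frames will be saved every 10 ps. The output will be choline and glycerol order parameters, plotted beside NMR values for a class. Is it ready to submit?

One part of this model has been retuned, which makes me wonder about the parts attached to it. A local improvement can push neighboring atoms into worse conformations, and that matters whenever the measurement reaches beyond the improved region. It is probably why this update has poorer sn-1 order and puts both POPC esters at one depth. If I were locating a solute against those esters, I would start from the original parameters.

But every bond on this plot belongs to choline or glycerol. For this lipid at this temperature, that is precisely where the update agrees better with NMR. The newer release suits the job, and I'll submit it as written.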